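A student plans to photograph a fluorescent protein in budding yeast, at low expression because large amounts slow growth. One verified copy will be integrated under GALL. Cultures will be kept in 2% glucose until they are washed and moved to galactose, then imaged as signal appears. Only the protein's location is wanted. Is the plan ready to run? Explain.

Model answer: Variable plasmid copy number, the usual worry with such fusions, does not arise with a single integrated gene.

The plan does resemble those that count on a weakened element being silent. That assumption causes trouble when the off state is incomplete and the remainder has time to act. In raffinose, GALL leaks more than full-length GAL1 despite being about 50-fold weaker when induced, probably because it lacks the intact pair of Gal4 sites required for full Gal80 repression. A growth inhibitor could then burden cells before the experiment began.

These cultures, however, wait in glucose, which adds repression through Mig1 and masks the difference. A promoter should be judged in its actual pre-induction medium, and low output with a glucose off state is just what GALL suits. The student should keep GALL, wash out the glucose, and induce and image as planned.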